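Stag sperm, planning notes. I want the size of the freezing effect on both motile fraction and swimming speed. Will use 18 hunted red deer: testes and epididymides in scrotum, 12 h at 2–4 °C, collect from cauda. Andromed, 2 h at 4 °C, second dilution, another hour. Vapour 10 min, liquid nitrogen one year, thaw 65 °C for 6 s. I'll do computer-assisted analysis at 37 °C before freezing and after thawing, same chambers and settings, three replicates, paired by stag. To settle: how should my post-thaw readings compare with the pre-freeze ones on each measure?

Both should be lower after thawing, with the clearer loss in motile fraction. As rough estimates, I expect 75–85% motile to become 40–60%, and speed to fall by 10–30%. Ice formation and osmotic stress rupture membranes and stop many cells outright. Survivors carry some mitochondrial and flagellar damage, but speed is averaged only over moving cells, so it usually drops less.

Could the 12 h of refrigeration inflate the loss? Sperm lie quiescent and protected in the cauda, where they tolerate chilling for days, so half a day should matter little. Each stag's baseline also includes that storage. I'll keep the schedule and report paired differences with confidence intervals for 18 stags.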